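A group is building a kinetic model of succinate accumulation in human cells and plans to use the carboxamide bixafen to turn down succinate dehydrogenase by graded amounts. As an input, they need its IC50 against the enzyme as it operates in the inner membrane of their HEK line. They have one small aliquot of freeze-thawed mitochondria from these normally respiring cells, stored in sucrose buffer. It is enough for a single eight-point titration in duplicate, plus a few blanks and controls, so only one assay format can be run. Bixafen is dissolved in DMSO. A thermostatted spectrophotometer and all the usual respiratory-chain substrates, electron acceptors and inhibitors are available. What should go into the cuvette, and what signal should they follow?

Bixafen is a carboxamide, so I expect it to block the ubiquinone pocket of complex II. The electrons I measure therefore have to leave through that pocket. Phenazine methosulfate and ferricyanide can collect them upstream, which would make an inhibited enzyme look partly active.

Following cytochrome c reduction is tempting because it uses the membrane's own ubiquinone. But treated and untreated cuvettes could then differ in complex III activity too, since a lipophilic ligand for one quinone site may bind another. Would separating those effects really take a second titration? Glycerol-3-phosphate reaches cytochrome c through the same ubiquinone and complex III without using succinate dehydrogenase. If a dose that halves the succinate rate barely touches that route, the inhibition belongs to complex II. Two spare cuvettes can answer that.

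The alternative, adding a soluble quinone and following DCPIP, has a weakness I could not check so cheaply. Extra quinone may displace bixafen from its pocket and raise the apparent IC50. The size of that shift has to be measured, so simply quoting the quinone concentration would not let the modellers recover the native value.

I would run succinate to cytochrome c on endogenous quinone alone. The mixture would be equal mitochondrial protein in 20 mM phosphate at pH 7.4, with 0.1 mM EDTA, 10 mM succinate, 3 µM rotenone and 0.3 mM cyanide, without antimycin. After warm preincubation with vehicle or bixafen spanning 10 nM to 30 µM in equal DMSO, I would add 40 µM oxidized cytochrome c and record the initial rise at 550 nm. I would subtract a 20 mM malonate blank and run the control pair with 20 mM glycerol-3-phosphate. I am confident in the choice, though less sure the number transfers to intact cells.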